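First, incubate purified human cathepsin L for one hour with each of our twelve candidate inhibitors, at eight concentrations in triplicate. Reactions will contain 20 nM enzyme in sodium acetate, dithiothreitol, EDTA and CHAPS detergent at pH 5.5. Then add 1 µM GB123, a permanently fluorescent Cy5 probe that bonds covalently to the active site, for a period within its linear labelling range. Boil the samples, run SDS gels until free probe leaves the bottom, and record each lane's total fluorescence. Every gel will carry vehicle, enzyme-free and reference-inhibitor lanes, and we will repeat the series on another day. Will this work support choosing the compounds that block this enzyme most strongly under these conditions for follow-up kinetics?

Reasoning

Does total lane fluorescence really measure the enzyme left unblocked? GB123 glows whether or not it has reacted, so free probe matters, especially at a fiftyfold excess over enzyme. But it is run off the gel, while the covalent adduct survives boiling, and the enzyme-free lanes reveal any residue. With cathepsin L as the only protein, there are no other targets to inflate the total. Summing the lane also captures labelled enzyme that has been clipped into fragments large enough to stay in the gel.

Could the irreversible probe overwhelm a good reversible inhibitor? Given unlimited time it could, by capturing each enzyme molecule as the inhibitor leaves. Here labelling stays within its linear range, so signal tracks the available active sites. Competition may shift apparent potencies, and the hour of preincubation gives slow inhibitors time to act, but both belong to the conditions under which the compounds are being compared.

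Is 20 nM enzyme too much to distinguish strong candidates? Blocking half of it takes at least 10 nM inhibitor if all of it is active, so extremely tight binders could tie near that floor. They would still tie at the top of the list, and separating them is what the follow-up kinetics will do.

Might the enzyme lose activity, or compounds inhibit it spuriously? Cathepsin L is active at pH 5.5, dithiothreitol keeps its catalytic cysteine reduced, EDTA removes interfering metals, and CHAPS discourages adsorption and compound aggregation. Vehicle lanes undergo the same hour of incubation, so ordinary decay is accounted for. The reference inhibitor on every gel shows that the signal can be suppressed, and triplicate curves repeated on another day should expose loading errors.

I am confident that this design can pick out the strongest blockers under these conditions for follow-up kinetics, so go ahead as planned.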